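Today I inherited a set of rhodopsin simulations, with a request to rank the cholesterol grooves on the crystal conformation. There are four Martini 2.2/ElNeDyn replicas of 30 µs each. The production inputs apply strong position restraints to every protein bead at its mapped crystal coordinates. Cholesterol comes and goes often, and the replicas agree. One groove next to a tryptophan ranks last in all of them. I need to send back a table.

A hasty verdict blaming the tryptophan would mislabel a sound result and cost us a rerun. I know why the thought occurs to me. When only the elastic network supports a protein, a bulky side chain can leave the core, point into the bilayer and change cholesterol binding while the backbone looks perfect. In that setting I would check orientations against the atomistic structure and restrain any false flips.

Here, though, the production restraints cover every bead, including the side chains. The tryptophan has been held in its crystal orientation all along, so another restraint would add nothing.

I will do the normal analysis. I will drop the initial period while the lipids mix, apply the same contact definition to each groove, and calculate the fraction of frames with cholesterol present. The table will list the four-replica means and standard errors, with indistinguishable sites marked as ties.

The caption will say that these values describe the fixed crystal conformation, as requested. The last groove goes in as the least occupied.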